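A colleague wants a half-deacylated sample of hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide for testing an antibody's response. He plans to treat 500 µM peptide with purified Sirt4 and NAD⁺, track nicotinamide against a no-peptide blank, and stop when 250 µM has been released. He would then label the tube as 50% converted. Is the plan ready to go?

The stopping rule needs changing. With Sirt4 and this peptide, nicotinamide outruns deacylation measured by mass spectrometry two- to threefold, even after his blank. His tube could therefore show only a sixth to a quarter converted.

He should analyze acid-quenched aliquots by LC-MS, using standards for both peptide forms and confirming that the substrate lost appears as product. Acetyl-CPS1, for which the two measurements agree, belongs in both assays as a control. He should stop the reaction and label the tube according to the calibrated product measurement.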